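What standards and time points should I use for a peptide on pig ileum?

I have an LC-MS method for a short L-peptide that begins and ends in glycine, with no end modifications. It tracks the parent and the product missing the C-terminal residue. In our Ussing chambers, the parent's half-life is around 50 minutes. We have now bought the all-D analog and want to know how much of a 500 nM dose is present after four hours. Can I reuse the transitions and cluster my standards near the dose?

You will need a wider curve and more transitions, because most of that dose may be gone.

1. Look at the termini. Glycine has no mirror-image form, so your analog still presents unblocked glycines to the brush-border peptidases. Neighboring D-residues do not reliably shield them.

2. Take twice the L half-life as a working estimate, which gives 100 minutes. This choice matters most, since assuming near-complete survival could put you about fivefold too high. Anyone lacking L data for a similar peptide can start at about 80 minutes.

3. Work out survival as 2^(−t/half-life), timed from the dose. At 240 minutes, that is about 19%, or 95 nM. Repeat with half-lives of 50 and 200 minutes to get a margin of roughly 4% to 44%.

4. Calibrate from about 5 nM to above 500 nM in bath terms. A fourfold quench dilution turns 5 nM into 1.25 nM, so verify sensitivity there.

5. Track loss from the N-terminus, the C-terminus and both together. Changing the stereochemistry can change which product dominates, so your existing transition could show very little during extensive breakdown.

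6. Do a pilot, sampling at 0, 25, 50, 100, 150 and 200 minutes. Regress the natural log of concentration on time and take −0.693/slope as the half-life. Look for curvature before extrapolating, and confirm that products accumulate, since parent can also be taken up or stick to the chamber.

If you measure activity too, test the main fragments mixed with the parent. Fragments in large excess can inhibit a parent's effect, though their importance at naturally formed levels is uncertain.

Trust your pilot over the doubling rule. Its support is slim, findings elsewhere are mixed, and rates depend on tissue condition and area per bath volume. It does not apply to capped or cyclic peptides, or those with D-residues at both ends.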